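Picture two sister astrocytes in a mouse's cortex, their nuclei almost touching. They look newly divided. Yet such pairs remain common when division has almost stopped, probably because later sisters separate more slowly and some stay together. Anything that forms less often but lasts longer can remain equally common.

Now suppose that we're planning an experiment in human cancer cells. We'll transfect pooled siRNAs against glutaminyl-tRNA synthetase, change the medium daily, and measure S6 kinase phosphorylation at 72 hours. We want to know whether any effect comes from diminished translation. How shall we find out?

We're asking how fast something forms, in a system with days to adapt. You might suggest blotting a short-lived protein like REDD1. But those molecules are our astrocyte pairs: synthesis creates them, and degradation removes them as separation removes pairs. A steady band could persuade us to dismiss translation wrongly.

We don't know that the mechanism is comparable. We do know that this knockdown can abolish about 70% of synthesis while REDD1, and phospho-eIF2α too, look ordinary. So measure incorporation: two hours of [³⁵S]methionine/cysteine, for every target, against non-targeting siRNA. If it's down, bracket that reduction with cycloheximide for the full 72 hours, and repeat with lactimidomycin. Then see whether you've reproduced the phenotype, using phosphorylated over total kinase, because prolonged inhibition can lower the total.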